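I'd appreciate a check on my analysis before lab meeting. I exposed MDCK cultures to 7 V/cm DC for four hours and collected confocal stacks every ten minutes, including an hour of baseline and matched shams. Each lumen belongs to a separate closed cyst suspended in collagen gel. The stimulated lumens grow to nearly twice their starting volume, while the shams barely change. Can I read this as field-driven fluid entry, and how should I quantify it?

Yes, you can. Volume becomes misleading when a dome is attached to a monolayer that migrates in the field, because that movement can empty it despite inward transport. Your cysts sit separately in gel, with no surrounding sheet or attached rim, so you can analyze them as they are without a migration inhibitor.

Segment the lumen in each stack, sum the slice areas and multiply by the slice spacing. Divide each cyst's volume by its own baseline mean, then plot stimulated and sham curves together. Summarize the difference at four hours, using independent cultures as your replicates. For net inflow, take the slope of absolute volume against time and subtract the slope for shams of similar starting size.

Look through the movies for sudden collapses and report any ruptures separately, although bursting is more of a concern near 10 V/cm.

You can present the result as net fluid entry caused by the field. If you later want to test its dependence on ion transport, see whether ouabain, bumetanide or a CFTR inhibitor reduces the swelling.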